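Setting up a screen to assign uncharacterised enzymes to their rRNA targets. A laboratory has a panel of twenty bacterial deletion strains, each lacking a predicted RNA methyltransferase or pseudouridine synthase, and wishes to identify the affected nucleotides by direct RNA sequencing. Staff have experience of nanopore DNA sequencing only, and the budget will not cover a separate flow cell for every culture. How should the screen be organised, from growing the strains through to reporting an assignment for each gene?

Compare barcoded deletion strains with their parent, then confirm each hit by complementation. Pilot the workflow with the parent and a known pseudouridine synthase mutant before committing the panel.

Grow three independent cultures per strain to an OD600 of about 0.5, verifying each deletion by PCR. Extract total RNA, treat with DNase and check integrity. Add tails with E. coli poly(A) polymerase, since the standard adapter needs them.

Use RNA004 chemistry and RNA flow cells. DNA barcoding kits will not work, so use custom adapters for SeqTagger or WarpDemuX, checking how many barcodes your version supports. Pool as many samples as the pilot yield allows at 1,000 reads per position, with the parent in every run. To save money, screen one culture per strain and sequence the replicates only for hits.

Keep the POD5 files, basecall identically with Dorado and map to single 16S and 23S references. Compare errors, modification calls and current, looking for changes unique to each mutant. Neighbouring hits usually represent one site.

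Confirm the nucleotide by CMC primer extension for pseudouridine, bisulfite for m5C or mass spectrometry of fragments. Report each gene's position, modification, effect size and rescue result, graded as confirmed, candidate or unresolved. A negative may reflect a site undetectable even in the parent, redundant enzymes or a tRNA target. Judge detectability site by site: in E. coli, ELIGOS with the older RNA002 chemistry normally calls 23S m6A2030 but misses m6A1618 and the m5C sites. This varies between labs and may differ with RNA004 or your organism, so check which sites you can see by comparing the parent with unmodified in vitro transcripts in the pilot.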